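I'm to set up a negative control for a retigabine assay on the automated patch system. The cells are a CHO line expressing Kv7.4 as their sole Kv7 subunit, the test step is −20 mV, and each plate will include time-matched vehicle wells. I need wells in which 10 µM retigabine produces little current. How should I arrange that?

Rundown is the obvious worry, but the vehicle wells will track it. Using a blocker would mean letting suppression stand in for absence, which fails if enough activity survives to be magnified. Bacteria that outlive soil irradiation, for example, may regrow and swell later colony counts.

The equivalent here would be a Kv7.5-containing channel, which 10 µM XE991 can leave half working and retigabine can then boost beyond baseline. Labs disagree on that, so with such cells I'd check the block before invoking another target.

But this line has only Kv7.4. The customary dose removes over 80% of that current, and retigabine barely brings it back, which is all this control requires. I'll apply 10 µM XE991, let the block settle, and add 10 µM retigabine with the blocker still present.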